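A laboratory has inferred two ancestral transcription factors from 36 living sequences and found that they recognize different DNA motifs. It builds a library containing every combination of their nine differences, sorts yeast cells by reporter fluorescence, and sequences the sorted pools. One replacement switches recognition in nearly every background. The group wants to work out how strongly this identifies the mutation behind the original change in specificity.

Most people would first rank the effects and credit the largest. Consider, however, how the data were generated. The alignment determined the ancestors, the ancestors determined the library, and sorting measured that library.

Let B mean that the replacement occurred on this branch, and E that it produces the switch in the ancestral background. The historical claim requires both:

P(B and E) = P(B) × P(E given B) ≤ P(B).

Sorting can bring the second factor near one, yet says little about B, because a residue gained later can work equally well. Reconstruction supplies P(B), and can inflate it when the relatives that would reveal independent gains are unsampled.

It follows that the informative addition is sequences. Gather all usable homologs, especially early-diverging members within descendant lineages and close outgroups. Reinfer the tree, ancestors and differences. Check posteriors at both nodes, count origins, and confirm that placement stabilizes over growing subsamples. Then rebuild the library on the revised older ancestor and verify its best candidate in another reconstruction.

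When both factors are well supported, report a likely cause. Otherwise, a successful switch establishes sufficiency, with timing dependent on sampling.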